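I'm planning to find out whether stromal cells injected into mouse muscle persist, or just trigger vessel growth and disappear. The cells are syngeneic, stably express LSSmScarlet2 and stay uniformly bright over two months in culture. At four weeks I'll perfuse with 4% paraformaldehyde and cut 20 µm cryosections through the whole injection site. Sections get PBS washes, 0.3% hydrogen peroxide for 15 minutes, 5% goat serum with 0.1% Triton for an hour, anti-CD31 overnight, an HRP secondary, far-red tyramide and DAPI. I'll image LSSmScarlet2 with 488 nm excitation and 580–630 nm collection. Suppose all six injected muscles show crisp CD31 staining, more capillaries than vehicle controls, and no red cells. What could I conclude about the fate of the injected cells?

The cells enter the muscle bright, and could then die, migrate or remain. Being syngeneic makes rejection less likely, although the reporter itself is foreign. Stable expression for two months argues against simple dilution or spontaneous loss, but does not exclude promoter silencing in tissue. Surviving cells could therefore be dark before the mouse is perfused.

Any reporter still present next meets paraformaldehyde, freezing and sectioning. Fixation should retain a soluble protein through the washes and mild Triton, though it may reduce fluorescence. Cutting through the whole injection site makes it unlikely that a substantial local graft would be missed, while saying nothing about cells that left.

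The sections then spend fifteen minutes in 0.3% hydrogen peroxide, and meet peroxide again during tyramide deposition. Oxidation can damage a fluorescent protein, and nothing given establishes how this one tolerates the combined treatment. Brightness in living cultures does not answer that. Crisp CD31 does not answer it either, because that signal comes from a separate dye deposited after quenching. All six muscles share the same processing, so a chemical loss would be just as reproducible as true disappearance.

At the microscope, 488 nm excitation with 580–630 nm collection suits this protein's large Stokes shift, so the settings are not a convincing culprit. Far-red tyramide should not conceal it. The extra capillaries support a vascular response to the injection of cells, but either a brief stimulus or a lasting graft could produce that.

I would conclude that the cells increased capillary numbers and that their fate remains unresolved. To make a negative meaningful, I would add two checks. Before the main experiment, I would harvest a muscle shortly after injection and image the same sections before and after the full staining protocol, requiring the cells to remain clearly visible. At four weeks, I would assay reserved alternate sections for reporter DNA by quantitative PCR, using that early muscle as the positive reference, since DNA remains in silenced cells. I am confident that absent red signal alone cannot establish disappearance, although I would not be surprised if most of the cells really had gone.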